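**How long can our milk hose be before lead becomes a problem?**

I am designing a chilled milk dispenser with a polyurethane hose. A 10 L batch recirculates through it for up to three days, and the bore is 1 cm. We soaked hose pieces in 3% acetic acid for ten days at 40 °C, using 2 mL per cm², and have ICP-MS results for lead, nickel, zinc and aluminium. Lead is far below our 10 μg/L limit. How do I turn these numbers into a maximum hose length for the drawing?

**Best answer**

You need results in 50% ethanol, the usual dairy simulant, before you can set a length. Acid is not reliably the worst case for elastomers. Some formulations release far more nickel or lead into ethanol, sometimes over a hundred times more lead, so a length calculated from your present data could be much too generous. Keep the acid as well, because it usually extracts more zinc and aluminium, and sometimes more lead.

1. Put separate replicate pieces into 3% acetic acid and 50% ethanol in polypropylene tubes. Use 2 mL per cm², counting cut edges, and carry blanks of both liquids through every step.
2. Hold them at 40 °C for ten days, since your contact exceeds a day. Lead in ethanol can be unquantifiable after 24 hours and still fail later.
3. Weigh blotted pieces at the start and on days one and ten. A large gain that then shrinks suggests degradation, although little swelling is no assurance of low release.
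4. Spike the recovered liquids with ruthenium as an internal standard and dilute tenfold with 3.5% nitric acid. Remove ethanol by sonicating at 70 °C for 90 minutes, then restore the volume.
5. Measure by ICP-MS, correct with the standard, and derive each liquid's quantification limits from its own blanks. Repeat borderline results.
6. For each element, call the higher of the two concentrations C. If neither is quantifiable, use the higher quantification limit.

Your test ratio is 0.5 cm²/mL, so the allowable area in cm² is (limit ÷ C) × 0.5 × 10,000. Divide by 3.14 cm² per centimetre of hose, and take the shortest length that any element allows. Leave room for metals from other wetted parts.

How closely 50% ethanol mimics milk for elastomers is unsettled. If the answer rules out your design, confirm it in milk itself.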